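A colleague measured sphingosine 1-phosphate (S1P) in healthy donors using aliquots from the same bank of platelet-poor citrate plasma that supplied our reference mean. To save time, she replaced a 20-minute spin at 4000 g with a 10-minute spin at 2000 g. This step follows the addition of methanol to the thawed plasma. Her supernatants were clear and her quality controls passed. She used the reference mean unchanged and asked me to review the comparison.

Her comparison is sound. Spin settings matter when plasma is being separated from blood: retained platelets add S1P, while long, hard spins may add a little from compressed red cells. Laboratories disagree about that rise, so anyone changing the blood spin should check platelet counts and paired samples.

Here, the altered spin came after methanol was added to banked plasma. It merely pelleted precipitated protein, with no red cells to compress. She should keep the reference mean, apply no multiplier, and report her results with the usual quality controls.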